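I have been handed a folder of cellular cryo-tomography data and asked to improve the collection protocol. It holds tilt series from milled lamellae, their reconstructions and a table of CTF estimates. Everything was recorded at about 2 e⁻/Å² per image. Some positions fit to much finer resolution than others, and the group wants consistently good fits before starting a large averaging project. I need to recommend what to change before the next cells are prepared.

My first instinct is to expose for longer, since the images look noisy. But on untilted lamellae, even going up to about 9 e⁻/Å² should mostly buy me a higher confidence score, with the fit ending in much the same place. Thickness is the better suspect. Each depth has its own defocus, and if the outer rings cancel one another, more electrons will not restore them.

So I need a local thickness from every tomogram. I'll pair it with the image taken at zero tilt to the lamella itself, log score and fitted resolution in different columns, and graph resolution against thickness. Wherever the trend meets the group's goal becomes my limit for milling and choosing positions. Until then, I'll write down 180 nm as a provisional figure.

I'll recommend 3° steps for the sake of alignment and averaging. Any dose comparison must use equally thick areas, and I can't assume this reasoning covers steep tilts. Nor does a correlation prove that thinning will work, so I'll remeasure thickness and fits on the first new lamellae.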